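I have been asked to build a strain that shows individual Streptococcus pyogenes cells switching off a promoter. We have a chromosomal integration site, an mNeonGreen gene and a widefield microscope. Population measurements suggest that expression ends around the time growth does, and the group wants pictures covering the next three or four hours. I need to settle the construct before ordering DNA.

Each cell's glow reflects protein made earlier, minus whatever has been diluted or destroyed. Once growth stops, I need degradation to reveal shutdown. My habit would be an ssrA tag ending in ASV, but in this species that leaves single-copy mNeonGreen barely visible. I will use the species' own tag ending in LDD. Despite its reputation as a stable control, it should shed about half its signal in three hours and remain visible. The evidence is narrow, so I will check brightness against promoterless cells and measure decay after blocking translation.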